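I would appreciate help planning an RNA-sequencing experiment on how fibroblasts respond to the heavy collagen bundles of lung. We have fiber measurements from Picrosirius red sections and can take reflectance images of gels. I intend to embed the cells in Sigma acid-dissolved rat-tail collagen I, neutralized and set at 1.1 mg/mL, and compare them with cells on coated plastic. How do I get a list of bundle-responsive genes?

A list from that comparison would call genes bundle-responsive when neither group had met a thick bundle. Your gel will be a fine mesh, so the first job is to make a bundled counterpart.

Use 8 kDa polyethylene glycol (PEG), which can crowd this collagen into lung-scale bundles. Heavier grades yield smaller fibers at the same volume occupancy. For roughly 100% occupancy, combine one part 400 mg/mL PEG in PBS with one part 2.25 mg/mL collagen at pH 7.5. Incubate for an hour at 37 °C and wash twice. As the dose rests on an assumed molecular radius, test neighboring doses without cells, and score gels and sections with the same ridge detection.

Then compare bundled gels with plain gels and with a low-crowding control containing 400 Da PEG at matched osmotic pressure. Matching does not remove osmotic stress, so check survival. Measure stiffness as well, since it can differ about fivefold, and don't assign expression changes to architecture alone. Hold off on sequencing until the images confirm your bundles.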